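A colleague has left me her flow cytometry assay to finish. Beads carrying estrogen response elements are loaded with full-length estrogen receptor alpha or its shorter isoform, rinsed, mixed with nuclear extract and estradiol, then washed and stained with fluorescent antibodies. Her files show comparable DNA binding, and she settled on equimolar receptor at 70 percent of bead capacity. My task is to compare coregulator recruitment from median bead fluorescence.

A cytometer changes only the readout, so I could still overload this pulldown. Coactivator capture can drop with added receptor, and neither rinsing nor staying at 70 percent rules that out. Comparable binders may also need several-fold different doses. The evidence is slim, so I'll look directly. Each isoform gets a twofold dilution series spanning her dose and reaching well below it, taken through extract, washes and staining for their shared coactivator SRC-3. After subtracting no-receptor fluorescence, I'll adopt the lowest dose near each isoform's own maximum.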